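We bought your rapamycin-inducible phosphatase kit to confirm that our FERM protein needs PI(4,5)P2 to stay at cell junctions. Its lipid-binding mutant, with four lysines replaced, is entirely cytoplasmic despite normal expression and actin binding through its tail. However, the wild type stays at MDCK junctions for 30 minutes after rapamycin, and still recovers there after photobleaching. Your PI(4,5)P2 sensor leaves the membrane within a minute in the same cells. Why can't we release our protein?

The sensor shows that the kit is working, so your protein most likely has another way to bind junctions. Recovery after bleaching argues against a trapped pool, and replacing four lysines can remove more than PI(4,5)P2 binding, so the mutant does not establish a lipid requirement. I would consider three explanations, in this order:

- The lysines may also be needed to bind a junctional protein, directly or by opening the FERM protein's conformation. Normal expression and actin binding through the tail do not test this. Compare wild type and mutant in pull-downs with known partners, using both full-length protein and the FERM domain alone. Check that the mutant domain is folded, and repeat the depletion after knocking down any partner it has lost.
- Other anionic lipids may be sufficient. A 5-phosphatase converts PI(4,5)P2 to PI4P and leaves phosphatidylserine untouched, so the membrane stays negatively charged, whereas your mutation may weaken binding to all three. Recruit Pseudojanin, which removes both PI4P and PI(4,5)P2, alongside its single-activity and inactive controls. Release only with the double enzyme would show that either lipid can support binding.
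- A small junctional pool of PI(4,5)P2 may survive, sustained by local synthesis or shielded by your protein. Measure the sensor at the junction itself against a membrane marker, and confirm that the phosphatase reaches it. If it does not, use a junction-targeted anchor.

I would start the pull-downs and run Pseudojanin alongside, using your current rapamycin conditions and a PI4P sensor such as P4M. Choose low-expressing cells whose neighbours do not express your tagged protein, because each junction contains two membranes and an undepleted neighbour can supply both the persistent signal and the recovery. It is worth checking your existing movies for this today, and measuring junctional intensity in case there is a partial loss.

Next, replace the lysines singly and test each mutant for partner binding, localisation and lipid binding, comparing the purified FERM domains on PC liposomes containing 5% PI(4,5)P2, 5% PI4P or 20% phosphatidylserine. One that loses lipid binding but keeps its partners is the mutant you need, although the two functions may not be separable in your domain. Also try depletion during a calcium switch, since PI(4,5)P2 could matter only while junctions assemble. For now, your data suggest that bulk PI(4,5)P2 is dispensable for keeping the protein at established junctions.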